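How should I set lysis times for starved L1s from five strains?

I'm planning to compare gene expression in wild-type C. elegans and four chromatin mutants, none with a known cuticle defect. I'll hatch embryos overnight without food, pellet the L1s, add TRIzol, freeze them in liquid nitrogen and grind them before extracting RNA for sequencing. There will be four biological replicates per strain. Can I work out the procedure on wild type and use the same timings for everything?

Yes, use one procedure for all five strains.

Borrowing a time from wild type deserves a second thought when starved L1s are permeabilized with SDS-DTT and pronase for antibody staining. There, an enzyme has to open the cuticle enough to admit antibodies while leaving the cells you want in place. Anecdotally, some strains reach that point in about 7 minutes and others need closer to 30. For that kind of work, you would pilot each strain and stop each tube as fragments and single cells began to increase.

Your larvae are going into TRIzol and being ground up. There is no pronase step, and you have no anatomy to preserve, so there is no partly digested state that you need to catch. The aim is simply to break everything open.

Grind thoroughly, keep the amount of material similar between samples, and spread the genotypes across extraction batches. Check RNA yield and integrity as you would for any library preparation. Then go ahead with the same timings for every strain.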